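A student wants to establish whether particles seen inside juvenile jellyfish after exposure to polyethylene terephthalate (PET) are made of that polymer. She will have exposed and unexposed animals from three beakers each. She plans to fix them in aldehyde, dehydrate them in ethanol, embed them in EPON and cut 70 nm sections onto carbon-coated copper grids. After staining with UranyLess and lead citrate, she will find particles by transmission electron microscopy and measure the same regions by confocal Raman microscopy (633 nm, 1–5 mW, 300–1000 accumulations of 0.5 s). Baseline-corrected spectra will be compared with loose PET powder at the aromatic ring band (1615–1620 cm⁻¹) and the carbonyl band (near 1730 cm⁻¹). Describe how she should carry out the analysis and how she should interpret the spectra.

She should identify a particle as PET when it gives a sharp band at 1615–1620 cm⁻¹ together with the band near 1730 cm⁻¹, in proportions resembling the powder, and this pattern disappears just outside the particle.

She should first record each particle's position on the grid by electron microscopy, using a low dose, and then relocate it under the Raman microscope. Starting at low laser power, she should collect spectra from the particle, adjacent tissue, empty resin and bare support film. Sections from unexposed animals should be measured with the same settings, and all spectra should receive the same baseline correction. Scoring should be blind, with results reported for each of the three beakers per group.

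The background spectra matter because other materials in the section scatter in these regions. Could they imitate PET? Anhydride-cured EPON contains esters and will contribute near 1730 cm⁻¹, so the carbonyl band alone is insufficient. However, standard EPON is largely aliphatic and lacks PET's intense ring band. The carbon film gives broad humps near 1350 and 1580 cm⁻¹, easily distinguished from a narrow peak. Tissue has only weak aromatic signals near 1615 cm⁻¹, accompanied by a stronger amide band near 1660 cm⁻¹, and the stains do not produce the PET pair. These materials also extend beyond the particle and occur in the controls, so they would not explain a sharp pair of bands confined to it.

A 70 nm section gives little signal, which is why she needs many accumulations, and a spectrum too noisy to show either band should be recorded as unidentified. Clear matching spectra from particles in exposed animals, with none in unexposed animals, establish that those particles are PET.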